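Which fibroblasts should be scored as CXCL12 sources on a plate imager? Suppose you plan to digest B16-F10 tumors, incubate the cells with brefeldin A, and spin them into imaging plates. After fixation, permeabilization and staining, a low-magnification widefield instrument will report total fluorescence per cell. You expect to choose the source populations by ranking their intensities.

Whole-cell intensity includes protein on the outer membrane. In flow cytometry of such digests, CD34-low αSMA-low fibroblasts are bright for CXCL12 mainly because of surface signal, so begin by checking for it on your imager. Stain one aliquot cold before any fixation and another after permeabilization, with the same antibody and background wells for each. If intact cells are near background in all subsets, keep your ranking. Otherwise, record predominantly external signal as surface-associated CXCL12, and require separate support, such as Cxcl12 transcript, before scoring that population as a source.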